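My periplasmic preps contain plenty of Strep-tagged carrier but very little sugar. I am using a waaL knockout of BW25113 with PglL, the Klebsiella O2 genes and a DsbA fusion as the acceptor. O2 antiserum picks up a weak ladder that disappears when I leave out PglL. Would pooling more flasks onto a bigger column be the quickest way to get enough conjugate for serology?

Abundant carrier with little sugar can result when BW25113's own residual O-antigen genes interfere with the imported pathway. Knocking out waaL leaves them in place, and a bigger column would mostly collect more bare protein. Measure conversion first on an unsaturated tag blot, as ladder signal over total carrier signal. If it is low, remove wbbH through wbbL, sparing wecA. That can shift conversion from a small minority to most of the carrier, though not in every system. Grow old and new strains side by side, and switch if purified conjugate sugar per litre improves too.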